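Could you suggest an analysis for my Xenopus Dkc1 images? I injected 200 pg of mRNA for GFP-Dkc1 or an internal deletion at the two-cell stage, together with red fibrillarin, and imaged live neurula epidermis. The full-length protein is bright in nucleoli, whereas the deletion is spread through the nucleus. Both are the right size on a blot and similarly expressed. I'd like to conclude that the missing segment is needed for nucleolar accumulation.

Your reading is sound. A diffuse Dkc1 signal misleads when the protein is expressed in full-grown oocytes, where it must join existing nucleoli whose sites are probably occupied. You injected at the two-cell stage, so these nucleoli formed with your fusion present, and the full-length protein accumulates. Go ahead with the ordinary comparison.

1. Outline nucleoli in the fibrillarin channel, so that GFP brightness doesn't influence your selection.
2. In unsaturated images, subtract background and divide mean nucleolar GFP by mean nucleoplasmic GFP for each cell. Values around one or lower indicate no enrichment.
3. Compare constructs over the same expression range, summarize by embryo, and repeat with independent clutches.
4. Check whether the segment overlaps a partner-binding surface or a folded domain. If it does, follow up with point mutations, since lost binding or misfolding could explain why it is needed.

If the ratios agree with what you see, report that the segment is required for nucleolar accumulation in these cells. Claiming that it is sufficient would take a separate test of the segment alone.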